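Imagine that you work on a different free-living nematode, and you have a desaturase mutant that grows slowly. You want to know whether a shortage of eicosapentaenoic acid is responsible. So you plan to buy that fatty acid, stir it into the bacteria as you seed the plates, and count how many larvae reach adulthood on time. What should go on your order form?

Put the methyl ester on it too. In daf-7;fat-3 C. elegans, 50 µM methyl arachidonate in the food reduces dauer arrest, while the free acid does nothing detectable. Your species and lipid could behave similarly, so feed both forms at equal concentrations beside a solvent control. If the acid rescues, carry on with it. If neither does, adjust the dose and measure the lipid in washed animals before abandoning your idea. And if only the ester rescues, treat the acid's result as a false negative and continue with the ester.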